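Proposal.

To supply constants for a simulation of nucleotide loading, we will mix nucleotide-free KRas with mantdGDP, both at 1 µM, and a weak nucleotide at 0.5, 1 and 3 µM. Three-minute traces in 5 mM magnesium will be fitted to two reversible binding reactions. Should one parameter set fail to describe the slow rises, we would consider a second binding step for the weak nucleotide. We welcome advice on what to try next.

Review. Both the model and its fallback hold one component's behaviour fixed while adjusting another's. Any mistake in the fixed part then migrates into the adjustable one, and more parameters only hide it better. Lifetime imaging offers a precedent: a mutation's unexplained effect on a fluorescent tag is read as altered protein association if the reference lifetime is never remeasured.

Here the unexamined component is KRas, which can produce a slow rise with no competitor present. Probably 20–30% must first leave a non-binding state. Your simulation could inherit an inflated on-rate and a fictitious second step.

Before elaborating the competitor's mechanism, collect a three-minute trace of the same protein with probe alone. Fit one-step binding by numerical integration. If a rise persists beyond its hyperbolic tail, add reversible exchange between non-binding and competent protein. Begin at equilibrium, with 75% competent as an adjustable guess, and refit globally, requiring the same constants to reproduce the control and all three competition traces.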